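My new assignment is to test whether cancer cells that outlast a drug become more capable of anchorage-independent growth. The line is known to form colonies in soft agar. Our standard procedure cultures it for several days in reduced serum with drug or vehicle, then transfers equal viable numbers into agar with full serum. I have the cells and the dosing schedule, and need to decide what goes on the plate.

I need two untreated controls, one matched to the treatment serum and one kept in full serum from seeding. Low-serum preculture can nearly eliminate colonies despite full serum in the agar. The matched control alone could therefore exaggerate a gain, while the full-serum control alone could hide the drug's effect.

I will compare colonies per viable cell plated across all three arms. If survivors exceed only the low-serum control, the drug may simply have preserved or restored existing growth. Support for this precaution is limited, so I will first pilot both untreated precultures to see whether they differ.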